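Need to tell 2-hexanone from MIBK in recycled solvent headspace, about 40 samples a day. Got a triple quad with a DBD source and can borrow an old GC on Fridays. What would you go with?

I'd screen daily on the triple quad and confirm by GC on Fridays. Both isomers give m/z 101 and share fragments, so you'll depend on product ion ratios. Run each standard at 5 to 30 eV, pick the two or three transitions that differ most, and calibrate with blends in your solvent. Dilute the headspace well and keep humidity constant. With an active-capillary source, use humidified gas, since very dry gas can protonate these ketones so energetically that little 101 survives for you to select.

On Fridays, run the ambiguous samples and about 10% of the rest, stored cold in full, sealed vials. A 30 m DB-5 or 624 column, ramped from 40 °C at 10 °C/min, separates them easily, with MIBK first.

If the ratios barely differ, or you need 2-hexanone below a few percent in MIBK, use GC for everything. At 200 samples a week, that means getting daily access or outsourcing.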